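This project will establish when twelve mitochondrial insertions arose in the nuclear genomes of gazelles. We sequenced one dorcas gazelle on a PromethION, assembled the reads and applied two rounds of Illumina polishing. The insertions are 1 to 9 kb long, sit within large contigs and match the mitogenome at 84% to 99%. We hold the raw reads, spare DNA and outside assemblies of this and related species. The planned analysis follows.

**Rationale.** No locus will be dated until its interior is corroborated. Polishing may substitute plentiful mitochondrial reads for the nuclear sequence while leaving its position correct. Shrinking a divergence of about 10% to 2% would cut the apparent age roughly fivefold. This mechanism has not been directly demonstrated, and we expect most loci to pass.

**Stage 1.** We will retrieve each locus from the outside assemblies using its flanks. Only an uninterrupted join between them will count as an empty site.

**Stage 2.** Our principal test will be a table of identity by locus and assembly, with all copies aligned to the same tandemly doubled mitogenome. Presence alone will not pass a locus. Values should be nearly equal, and any copy several points higher will be flagged, especially if other dorcas gazelles give the lower value.

**Stage 3.** Flagged loci, and those with no comparator, will be rebuilt solely from raw nanopore reads anchored in the flanks, or from flank-anchored amplicons. Unresolved loci will be listed as unverified and potentially far older than they appear.

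**Stage 4.** We will bracket each event between splits, treating shared copies as older than a split and empty sites as suggesting a later origin. Several genomes will be used to guard against introgression and assembly faults.

**Stage 5.** Dating will use alignments exceeding 150 bp, with the control region removed. For loci above 80% identity and younger than about 10 million years, we will infer the clade's ancestral mitogenome, of age T. Age equals (1 − f) × T, where f is the proportion of subsequently changed sites at which the insertion matches modern mtDNA. Older loci will receive K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. We will obtain Vmt for the matching segment by averaging distance/(2 × divergence time) across species pairs.

**Stage 6.** Ages will be published as ranges after comparison with the brackets and a mitochondrial phylogeny. Near-identical copies shared with distant antelopes will return to Stage 3. We will call a locus young when independent sequences agree and close relatives have empty sites.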